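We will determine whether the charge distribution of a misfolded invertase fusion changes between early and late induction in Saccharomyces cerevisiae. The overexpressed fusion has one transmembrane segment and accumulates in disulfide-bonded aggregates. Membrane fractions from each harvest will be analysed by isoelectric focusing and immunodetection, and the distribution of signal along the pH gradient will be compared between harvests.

A focusing profile arises only from protein that dissolves in the sample buffer and survives the clearing spin. Cleaning membranes with 1% Triton X-100, including a high-salt wash, enlarges such aggregates and leaves them undissolved, removing the target from the profile. From untreated membranes, nearly all of the aggregated protein dissolves. We will therefore accept a higher host background and omit washing. At both harvests, membranes will go directly into 7 M urea, 2 M thiourea and 2% CHAPS, always with 75 mM DTT to break the disulfide links.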